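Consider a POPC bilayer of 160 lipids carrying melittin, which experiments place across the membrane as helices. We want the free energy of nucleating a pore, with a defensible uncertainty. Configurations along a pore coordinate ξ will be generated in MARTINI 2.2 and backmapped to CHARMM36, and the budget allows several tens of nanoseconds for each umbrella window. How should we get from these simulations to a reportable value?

The usual approach is to take the secondary structure from the crystal, compute one profile and accept it when it stops changing. Its flaw is that a profile also stops changing when the peptides stay trapped near their starting structures.

Umbrella sampling estimates G(ξ) = −RT ln P(ξ) + C, where P is the distribution after the biases are removed. Let s denote the peptides' shapes and arrangement. The equilibrium P(ξ) sums P(ξ, s) over all s, but each window samples only the states it can reach in the time allowed. The coarse-grained assignment, a, sets the starting s, and 50 ns of atomistic dynamics does not erase it. We therefore obtain G(ξ | a). Splitting a trajectory into blocks compares samples with the same a, so it misses this dependence.

For melittin in cholesterol-free POPC, the difference in nucleation free energy, D = ΔG(kinked) − ΔG(helix), is roughly 25 kJ/mol, and only the helix gives a metastable pore. Trapped U-shaped peptides might stabilize the pore less, or the cause might be that kinked preparation puts fewer peptides in the pore. Results differ between labs, so D has to be checked in the system at hand.

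To expose the dependence, we vary a and hold everything else fixed.

1. Take a continuous helix as the default, since experiments indicate spanning helices. Apply 60° proper dihedrals with 400 kJ/mol force constants along the backbone, both ends included.
2. Prepare the kinked assignment identically in the same membrane, and run three independent replicas of each.
3. Backmap, simulate for 50 ns, and compare the count and shapes of the pore-lining peptides.
4. Compute both profiles even if the final pores look alike, because ΔG accumulates over all the preceding windows.

The helical profile is also conditional on a, so its lower value is not thereby correct. If the profiles agree within replica error, adopt the helix. If they do not, report both as dependent on preparation.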